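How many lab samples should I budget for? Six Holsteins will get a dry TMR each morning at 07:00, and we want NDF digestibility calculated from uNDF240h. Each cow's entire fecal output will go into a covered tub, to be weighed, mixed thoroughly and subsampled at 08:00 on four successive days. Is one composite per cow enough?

Yes. A fixed sampling hour can mislead when the material changes cyclically, because each sample captures the same slice of the cycle. With grab samples on this ration, fecal marker and calculated digestibility tend to be low 0–4 hours after feeding and high around 12, probably owing to uneven digesta movement. That's why people grab at hour 8, or at 12 and 24.

But the bias requires some hours to be left out, and your tub contains all twenty-four. Your 08:00 is merely when you mix it. Combine each cow's four subsamples in proportion to her daily fecal dry matter output, and budget for six fecal composites plus your usual feed and refusal samples.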